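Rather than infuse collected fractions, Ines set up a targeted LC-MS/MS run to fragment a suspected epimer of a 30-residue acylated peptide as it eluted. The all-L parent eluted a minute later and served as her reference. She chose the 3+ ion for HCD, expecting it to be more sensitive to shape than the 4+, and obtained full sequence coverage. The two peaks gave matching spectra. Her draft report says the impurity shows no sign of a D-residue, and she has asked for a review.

That conclusion does not follow. Despite its less mobile protons and complete ladder, 3+ can miss sites that 4+ exposes, whether infused or eluted. Ines should target 4+, collect repeats, normalise to summed matched fragments and subtract the parent's values. She should seek the strongest significant increase among doubly charged y ions. The D-residue probably lies one or two bonds N-terminal to that cleavage, within a window of about three residues. Support for this is narrow, so she should check her setup with a known central epimer. Sites near either end may remain invisible.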